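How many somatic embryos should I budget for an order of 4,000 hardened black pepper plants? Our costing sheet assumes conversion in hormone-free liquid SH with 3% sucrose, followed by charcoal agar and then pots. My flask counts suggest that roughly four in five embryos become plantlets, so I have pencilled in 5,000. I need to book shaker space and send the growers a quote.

Settle the conversion sugar before quoting. Sucrose produces poor taproots, so expect hardening to halve your plantlets, charcoal notwithstanding. Substitute 3% glucose in that liquid medium, and the much sturdier roots should let you skip the agar and keep nearly everything you pot.

Embryos needed = target ÷ (conversion fraction × survival fraction). That means roughly 10,000 on your route, or a little over 4,000 with glucose. Evidence covers only controlled-room hardening, and greenhouses may do worse, so measure both fractions under your own conditions, using three or more flasks per sugar.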